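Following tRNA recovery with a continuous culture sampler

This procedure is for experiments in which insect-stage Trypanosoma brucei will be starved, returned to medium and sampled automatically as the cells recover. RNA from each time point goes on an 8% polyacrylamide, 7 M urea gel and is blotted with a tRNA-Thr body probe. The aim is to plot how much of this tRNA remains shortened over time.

1. Start by reading the starvation-induced upper band as tailless. It lacks the three CCA nucleotides yet runs above intact tRNA-Thr, so labelling by length would invert your curve. We suspect the missing tail itself is what holds it back.
2. Include fed and starved references. The upper band disappears rapidly on refeeding, but timing alone cannot identify it.
3. Deacylate the RNA with mild alkali. An extra band that survives is not charged tRNA.
4. As a first try at confirming the labels, run the references with and without adapter ligation, using a splint that requires complete CCA. The band that shifts on the body-probed blot carries the tail.
5. If the shift is unclear, check ligation efficiency and sequence the excised bands, because failed ligation also leaves intact tRNA in place.
6. Probe for leader and trailer sequences, since a slower band can also be a precursor.
7. Calculate trimmed/(trimmed + intact) in unligated lanes, leaving out halves because they are cleavage products. Once the ends agree with the labels, plot the upper band's share against time.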